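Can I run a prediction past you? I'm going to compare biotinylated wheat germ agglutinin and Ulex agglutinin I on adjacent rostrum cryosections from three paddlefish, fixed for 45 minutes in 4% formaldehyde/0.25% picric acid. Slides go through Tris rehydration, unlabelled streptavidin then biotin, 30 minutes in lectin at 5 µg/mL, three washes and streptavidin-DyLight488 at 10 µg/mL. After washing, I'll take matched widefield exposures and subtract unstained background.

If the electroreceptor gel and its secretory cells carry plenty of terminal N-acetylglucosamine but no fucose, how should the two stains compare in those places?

Let's follow a gel glycoprotein through the procedure. It spends 45 minutes in fixative, which cross-links its protein backbone while leaving its N-acetylglucosamine available for binding. It is then frozen, sectioned and rehydrated. Could it wash away? A watery gel can shrink or lose material from an open canal, but we would need nearly complete loss to erase an abundant target. Large, entangled, fixed glycoproteins should persist, especially along the lining and inside secretory cells.

Next it meets the blocking reagents. We might worry about adding lectin-binding sugars, as glycosylated avidin would, but streptavidin carries none. It covers endogenous biotin, and the free biotin then fills its spare sites, so it should not capture either biotinylated lectin.

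Now the lectin arrives. Sectioning has exposed the gel and cell interiors, so 30 minutes at 5 µg/mL is reasonable. Wheat germ agglutinin finds closely spaced N-acetylglucosamine residues and holds on through several binding sites during the washes. Ulex finds none of the fucose it needs and rinses away, leaving little for fluorescent streptavidin to detect.

We should therefore see strong wheat germ agglutinin staining in the gel and its secretory cells, with Ulex at or near background in both. Any shrinkage may make the gel look patchy, but it should not change that contrast.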